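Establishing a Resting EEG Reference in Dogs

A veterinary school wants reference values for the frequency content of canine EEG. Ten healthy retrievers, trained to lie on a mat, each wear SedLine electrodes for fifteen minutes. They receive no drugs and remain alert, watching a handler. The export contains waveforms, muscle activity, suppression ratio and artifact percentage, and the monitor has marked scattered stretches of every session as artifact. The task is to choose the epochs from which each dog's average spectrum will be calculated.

Before rejecting marked epochs, consider whether they could contain the brain state being measured. That concern arises when anesthesia is deep enough to cause heavy burst suppression. SedLine sometimes labels the nearly flat EEG of a motionless dog as artifact, and rejection then removes the deepest periods.

These retrievers, however, are healthy, unmedicated and alert. They have no anesthetic suppression for the monitor to mislabel. A moderate amount of artifact is expected from blinking, jaw tension, head movement and disturbed leads, and leaving it in would distort the spectrum. Ordinary rejection is therefore correct.

Set one rejection rule before calculating any spectra, and apply it to every session. Remove the marked epochs, along with any recorded through electrodes with poor impedance. Scan the remaining waveforms for muscle contamination that the monitor missed. Calculate a spectrum for each clean epoch, average within each dog, and only then average across dogs. State how many usable minutes each animal contributed, and repeat any session that leaves too little clean signal.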